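Dear student,

A nearly clear sample of a sticky protein domain can turn cloudier when you dilute it. At high concentration its droplets stay tiny and fail to merge, possibly because overly strong contacts between helices halt their growth.

Similarly, a greasy antibacterial peptide can clear bacteria around an agar well at a low dose and leave no zone at a high one. Nobody knows why. Both cases warn that, with sticky materials, a generous dose needn't deliver a generous effect.

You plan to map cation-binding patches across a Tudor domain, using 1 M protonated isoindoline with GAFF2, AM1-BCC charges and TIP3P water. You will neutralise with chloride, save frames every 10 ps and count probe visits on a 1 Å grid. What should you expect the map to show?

You too are using plenty of something that can cling to itself. Your probe corresponds to the protein or peptide, and surface visits to droplet growth or clearing. Expect an uneven map, in which real sites may look faint because few probes are free.

Only the pattern carries over, for here the cause is known and can be blocked without dilution. Despite its charge, protonated isoindoline π-stacks under these settings and mixes poorly. Look in a pilot for enduring stacks and a ring-centre radial distribution peak at 3.5–6 Å. Then put an uncharged dummy at each aromatic ring centre, with Rmin = 12 Å and ε = 0.0001 kcal/mol between dummies and no interaction with anything else. Build your map only after the peak vanishes and the distribution levels off near one.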